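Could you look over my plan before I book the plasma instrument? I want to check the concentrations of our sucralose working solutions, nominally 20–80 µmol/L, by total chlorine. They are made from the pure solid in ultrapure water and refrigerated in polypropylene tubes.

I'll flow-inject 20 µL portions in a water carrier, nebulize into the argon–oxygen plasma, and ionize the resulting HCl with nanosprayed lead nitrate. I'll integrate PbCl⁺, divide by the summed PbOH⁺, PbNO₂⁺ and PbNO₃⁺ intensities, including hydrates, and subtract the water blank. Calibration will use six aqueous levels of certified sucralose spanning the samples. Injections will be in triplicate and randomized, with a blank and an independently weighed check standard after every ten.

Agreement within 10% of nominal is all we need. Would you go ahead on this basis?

Each sucralose molecule carries three chlorine atoms, so these solutions contain 60–240 µmol/L of chlorine, and each injection delivers roughly 1–5 nmol. The question is whether samples and standards turn that chlorine into signal with the same efficiency.

Little should disappear during storage. Sucralose is very soluble, nonvolatile and stable in cold water, with little tendency to adsorb to polypropylene. Total chlorine cannot distinguish intact sucralose from breakdown products or chloride, but pure solid in refrigerated ultrapure water offers little opportunity for either to matter. Background chloride from the water and tubing is covered by the recurring blanks.

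Much of the aerosol may go to the drain, and some chlorine may escape conversion to HCl or stick to surfaces after the plasma. Those losses would matter if the calibrant were a different compound or in a different matrix. Here, both are sucralose in water over the same range, so the losses should cancel. There are also no added salts to trap chlorine as metal chlorides. Lingering HCl could carry over between injections, but that should appear as tailing peaks, raised blanks or disagreement among randomized triplicates.

At ionization, chlorine may be divided between bare and hydrated PbCl⁺, but the division should be similar for standards and samples run together. Lead nitrate supplies no chlorine by design, and any impurity appears in the blank. The reagent ions in the denominator can exchange among hydroxide, nitrite, nitrate and hydrated forms as conditions fluctuate, and summing them largely absorbs that redistribution. Their consumption by HCl could bend the response at higher concentrations, but six levels spanning the samples would reveal this. The independently weighed check standard tests both drift and calibration preparation.

None of these routes is likely to produce an unnoticed error approaching 10%. The measurement can go ahead as planned, with good confidence that it will show whether the working solutions are within tolerance.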